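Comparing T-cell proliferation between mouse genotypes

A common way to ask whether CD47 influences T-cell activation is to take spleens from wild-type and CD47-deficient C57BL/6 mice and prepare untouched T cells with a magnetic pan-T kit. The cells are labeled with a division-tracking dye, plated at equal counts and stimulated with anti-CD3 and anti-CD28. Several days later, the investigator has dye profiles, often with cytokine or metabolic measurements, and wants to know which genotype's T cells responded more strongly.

A quick comparison of these cultures would credit T cells with the behavior of a mixture that differs by genotype. Many kits remove NK cells through CD49b, CD11b and B220. Immature NK-lineage cells lacking all three escape, and CD47-deficient spleens hold more of them. Knockout wells therefore start with fewer T cells, which can lower bulk signals. The NK cells also divide in these cultures, more so in knockouts, which can raise them.

The essential precaution is to stain CD3, CD4, CD8 and NK1.1 in both genotypes, after isolation and again at harvest.

1. Sample every preparation before dye labeling, and include whole spleen to position the NK gate.
2. Block Fc receptors and stain the four markers with a viability dye. Add CD122 or NKp46 if possible. CD49b cannot reveal the escaping cells.
3. Report CD3+ purity and the CD4 and CD8 subsets among all live singlets.
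4. Gate CD3−CD4−CD8− cells and then their NK1.1+ subset, comparing both between genotypes as percentages of live singlets. Investigate any large NK1.1-negative remainder.
5. Plate the desired T-cell number divided by the CD3+ fraction. This equalizes T cells, although contaminants remain.
6. If carryover differs, consider sorting CD4+ and CD8+ cells or adding anti-NK1.1 to the depletion, which also removes NKT cells and spares NK1.1-negative precursors. Treat both groups alike and recheck purity.
7. Restain at harvest and read dye dilution in NK1.1-negative CD4+ and CD8+ cells, because stimulation lowers surface CD3.

Compare this result with the ungated divided fraction, (1 − f) × T + f × C, where f is the contaminant fraction at harvest and T and C are the divided fractions of T cells and contaminants. Gating cannot undo effects on neighboring cells, so confirm differences after further purification.

The evidence is limited and these remedies are untested, so measure carryover with your own cocktail.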